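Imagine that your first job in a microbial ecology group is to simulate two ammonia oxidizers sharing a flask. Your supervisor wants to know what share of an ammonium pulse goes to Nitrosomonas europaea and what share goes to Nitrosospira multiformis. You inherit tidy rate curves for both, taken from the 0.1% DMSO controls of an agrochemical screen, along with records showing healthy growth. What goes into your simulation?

You should use solvent-free constants. That little DMSO can spare growth yet pull apparent Km and Vmax down by about a tenth to a third. Nitrosospira multiformis seems to suffer more, so you could underpredict its share while ammonium is plentiful.

Not every lab sees the same effect, so test it. Take about four independent cultures per species, wash and split them, and measure full curves with and without solvent. Trust the inherited curves only if the 95% intervals for the paired Km and Vmax ratios both stay within your chosen tolerance.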